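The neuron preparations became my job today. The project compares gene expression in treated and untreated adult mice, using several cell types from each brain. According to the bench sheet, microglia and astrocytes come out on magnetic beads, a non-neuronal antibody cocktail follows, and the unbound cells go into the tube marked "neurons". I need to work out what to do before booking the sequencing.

Nothing on that sheet identifies a neuron. Any poorly labeled cell reaches the same tube, and unequal carryover between groups would resemble a treatment effect. Purity can reach 90% or better, but some laboratories are left with plenty of endothelium or oligodendrocytes, so I need my own pilot.

First I will run RT-qPCR for Cldn5, Pecam1 and Olig2 against Map2 and Tubb3. Persistent endothelial signal means adding 10 µL of CD31 MicroBeads alongside the 20 µL of anti-biotin beads, then incubating for 12 minutes at 2–8°C before the column. Persistent Olig2 means trying anti-O4 beads ahead of the cocktail.

The CD31 fix is not well quantified. I will treat half a suspension and see whether Ct(Cldn5) − Ct(Map2) rises relative to the other half.

The booking must also wait for a yield measurement, because I might recover about 24,000 cells or upwards of 450,000. Standard libraries want around 100 ng of RNA. If I fall short, every fraction I compare will go through one low-input method.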